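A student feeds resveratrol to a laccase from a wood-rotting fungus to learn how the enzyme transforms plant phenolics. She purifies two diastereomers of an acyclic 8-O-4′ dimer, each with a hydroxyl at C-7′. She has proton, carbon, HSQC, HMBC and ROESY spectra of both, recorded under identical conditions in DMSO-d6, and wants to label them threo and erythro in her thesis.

**1. Compare the C-7′ and C-8′ shifts first. Which product is threo?**

It is provisionally the one with both carbons further downfield, usually by 0.5–1 ppm. Identify them by HSQC and HMBC, expecting C-7′ near 76 ppm and C-8′ near 83–84 ppm.

**2. Why can she not simply use the H-7′/H-8′ coupling?**

The neolignan rule of 7–9 Hz for threo and 3–4 Hz for erythro comes mainly from chloroform. In DMSO-d6, both of these isomers give a little over 6 Hz, so erythro easily passes for threo. ROE correlations do not separate them either. Both criteria also fail for 7′-ethers, so disrupted hydrogen bonding by the hydroxyl cannot be the whole cause. Averaging through bond rotation is likely but unproven.

**3. How should she check her labels?**

She should rerun both alcohols in acetone-d6 and measure the H-8′ doublet, because H-7′ may also couple to the hydroxyl. Threo should give about 7 Hz and erythro just under 6 Hz. Evidence for this check is limited, and if it contradicts the carbons, her labels stay tentative.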